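An ingredient added in bulk can change the very thing it is there to help you observe. Light microscopists make thick tissue transparent with concentrated iohexol, which also dims dyes such as Alexa Fluor 488. Nobody knows why, but a well-stained specimen can consequently look poorly labelled.

Membrane researchers balance osmotic pressure with sodium chloride. Citrate-coated gold nanoparticles make vesicles leak in that saline but hardly at all in low salt, possibly because salt aggregates the particles. The salt-only blank shows nothing. Both fields risk crediting the specimen with the medium's work.

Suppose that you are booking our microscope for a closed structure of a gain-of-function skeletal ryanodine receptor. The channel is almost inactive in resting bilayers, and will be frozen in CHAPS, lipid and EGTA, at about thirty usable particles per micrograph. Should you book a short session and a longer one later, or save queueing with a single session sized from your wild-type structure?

The single booking assumes that an ever-present additive is inert, although at such excess even slight effects count. Detergent, like iohexol, makes imaging possible, while wild type, like the salt blank, lacks the partner that would expose its influence. You could collect far too few closed particles.

CHAPS with lipid can activate some sensitized receptors enough to give an open majority while wild type remains closed, probably through the detergent. Substitutes may affect gating too, so measure the bias. Forecast the trend from bilayer recordings of both channels with 2 mM ATP at 40 nM free calcium. Book the short session, bring identically prepared mutant and wild type, and compare their classes. Size the longer session from the mutant's closed fraction, and postpone it if no usable closed class appears.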